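Extracting leaves for mass spectrometry is supposed to tell me how much phenylalanine they hold. In an unbuffered extract, however, mild acidity turns its precursor, arogenate, into more phenylalanine. Plants rich in the precursor therefore read too high.

My other reading concerned joining two amino esters through a sulfamide. Long heating with base can give a mixture of stereoisomers from pure ingredients, probably because base also removes protons at the stereocentres. The unwanted product has exactly the expected mass.

In both, the procedure makes something that passes the test for the real thing.

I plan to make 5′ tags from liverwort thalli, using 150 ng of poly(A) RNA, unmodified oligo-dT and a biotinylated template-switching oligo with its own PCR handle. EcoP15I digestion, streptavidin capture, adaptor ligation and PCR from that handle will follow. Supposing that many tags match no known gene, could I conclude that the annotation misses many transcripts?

I too have a reactive step trusted to do one thing, so it could add species of its own. Reverse transcriptase corresponds to the acid or base, and the primer to the unintended reactant. The enzyme may copy through to the primer's free 5′ end and switch there, although nobody has tested this. That product would have both biotin and handle, so it would pass my selection as the isomer passes a mass check. I could mistake such reads for undiscovered transcripts.

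The chemistry cases don't supply my remedy, which comes from one qualitative report: 5′ biotin-TEG on the oligo-dT primer suppresses primer-containing byproducts. I will put it on both oligos and both second-strand PCR primers. Captured poly(A) ends lack the handle and should not amplify exponentially. Since liverwort is new ground, I will compare plain and modified primers on one RNA, counting primer sequence in both orientations before filtering, before I claim any new transcripts.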